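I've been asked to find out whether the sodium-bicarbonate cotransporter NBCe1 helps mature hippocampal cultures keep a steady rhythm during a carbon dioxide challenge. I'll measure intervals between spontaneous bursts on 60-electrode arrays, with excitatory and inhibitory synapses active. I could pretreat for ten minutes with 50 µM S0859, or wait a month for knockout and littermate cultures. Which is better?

The quick route equates whatever a reagent changes with the work of one protein. That fails whenever the reagent reaches another contributor, because subtraction lumps them together. I remember that catalase, added to measure how much of honey's antibacterial power comes from peroxide, can also blunt methylglyoxal and so inflate the answer.

My other contributor is GABAergic inhibition, which shapes burst timing. A disinhibited culture would enter the challenge with an altered rhythm, and I could wrongly credit NBCe1 with keeping it stable.

I'll wait for the knockouts. S0859 at 50 µM can wipe out postsynaptic GABA-A responses well within my pretreatment, while leaving glutamatergic currents intact. In both genotypes I'll measure pH recovery, record baseline bursting, and check GABA-A conductance with 30 µM isoguvacine in tetrodotoxin. I'll claim a role for NBCe1 only if deletion changes the response to carbon dioxide with that conductance preserved.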